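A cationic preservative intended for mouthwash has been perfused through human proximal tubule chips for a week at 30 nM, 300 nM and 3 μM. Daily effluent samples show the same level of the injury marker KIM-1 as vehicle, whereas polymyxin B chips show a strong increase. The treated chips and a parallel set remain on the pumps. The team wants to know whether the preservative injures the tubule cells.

Consider what must happen for effluent KIM-1 to signal injury. The compound must reach the cells and injure them, and those cells must express and shed the protein. A flat signal can therefore mean no delivery, no injury, or injury without extra release.

Polymyxin B shows that this chain is complete for polymyxin-type injury alone. With another compound, KIM-1 can remain flat at ten times a concentration that kills cells. Evidence for such misses is limited and their frequency is unknown, so each link needs its own test.

First, and most important, measure death independently of shedding. In chips at every dose and in both controls, perfuse 2 μM calcein AM, 4 μM ethidium homodimer-1 and 50 μM Hoechst 33342 at 5 μL/min for 20 minutes, then incubate for 10 minutes at 37 °C. Count at least three random regions per tubule. Hoechst marks all nuclei and ethidium marks dead cells, so percent viability = 100 × (nuclei − dead cells) / nuclei. Chips are the replicates, and their variability sets group size. A two-day plate assay changes both duration and format, so it cannot substitute.

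Second, establish delivery. Lipophilic cations stick to plastic and accumulate in cells, so measure parent and metabolites by LC–MS/MS in inlet medium, effluent and lysates. Metabolites demonstrate uptake, and a cell-free chip estimates device losses.

Third, because living cells may still be injured, sequence RNA from the parallel chips. Test altered pathways functionally, for example through adhesion or sterol assays. Monolayer confirmation is indirect, and a proposed cause of death should track toxicity across related compounds.

The interpretation now follows. More death with flat KIM-1 is injury that the marker missed. KIM-1 alone shows unchanged release at nominal concentrations, leaving injury undetermined. Only negative direct measures with confirmed exposure, preferably in several donors, support a report of no detectable injury.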